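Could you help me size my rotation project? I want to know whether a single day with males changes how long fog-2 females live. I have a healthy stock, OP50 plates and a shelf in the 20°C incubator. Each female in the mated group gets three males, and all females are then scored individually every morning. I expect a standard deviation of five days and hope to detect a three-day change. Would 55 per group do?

That would probably give you fewer than 25 old-age deaths per group. Expect vulval rupture to claim half or more of the virgins, and internal hatching about half of the mated females, even after so short a mating. Crawling off should matter very little. Here is what I would do.

1. Aim for 16 × (5 / 3)², or about 45, age-related deaths per group, giving 80% power at two-sided 5% significance.
2. Assume 40–45% retention. Dividing by 0.40 gives about 115 females per group.
3. Cover failed matings separately. If seven in ten succeed, set up about 165 pairings.
4. Score rupture as intestine extruded through the vulva, and note when and why each animal is lost.
5. Adjust these numbers after a pilot that runs until all its worms are dead. Not every lab sees such losses, and ruptures can come late.
6. Show exclusions by cause for each group, since different halves are being removed. State that your lifespans describe females that escaped rupture and hatching, and compare the groups again with those events counted as deaths.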